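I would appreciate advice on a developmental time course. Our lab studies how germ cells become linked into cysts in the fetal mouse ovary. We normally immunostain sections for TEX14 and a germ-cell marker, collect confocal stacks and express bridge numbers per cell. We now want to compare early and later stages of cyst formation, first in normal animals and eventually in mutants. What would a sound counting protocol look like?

Build the protocol around two separate measurements: how many bridges exist, and how many have begun to mature. Your usual readout multiplies them together. TEX14 is detectable on only around half of bridges at E12.5, rising to around 90% by E14.5, so unchanged connectivity can look like a near doubling. A mutant that merely acquires TEX14 late could likewise appear short of bridges.

Begin by adding RacGAP to your panel, ideally alongside a membrane label. Acquire planes no more than 0.5 µm apart to capture these micrometer-wide structures.

Have the scorer identify bridges without seeing TEX14. A bridge is a RacGAP ring, or a bar when viewed edge-on, that joins two germ cells. Its position must hold up in three dimensions, since ordinary midbodies and remnants stain too. Accepting only double-labeled objects would be equivalent to your present count.

Once that list is fixed, classify TEX14 on each bridge as absent, partial or complete, and treat partial labeling as positive. As a staining control, verify that TEX14-positive bridges almost always contain RacGAP.

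From the same volume in each ovary, record all bridges (B), TEX14-positive bridges (T) and germ cells (N). Present B/N as abundance, 2B/N as connections per cell and T/B as maturation. Determine T/B for every stage and genotype, since the percentages above are rough guides from limited data.

Label any older results "TEX14-positive bridges" and explain that their rise could reflect maturation alone. Do not turn them into cyst sizes, which require sparse lineage labeling.

Finally, a RacGAP-only ring is not proof of an open, lasting channel, and a missing bridge is not proof of separation. Tex14-null cells can remain joined, and normal bridges detach around E17.5, leaving wider openings. For those samples, assess connectivity by membrane staining or electron microscopy.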